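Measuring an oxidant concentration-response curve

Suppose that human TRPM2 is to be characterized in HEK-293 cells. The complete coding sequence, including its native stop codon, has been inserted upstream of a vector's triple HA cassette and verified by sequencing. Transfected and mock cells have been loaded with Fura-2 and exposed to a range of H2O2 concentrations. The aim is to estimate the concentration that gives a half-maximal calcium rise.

A triple HA tag fused to the C-terminus of human TRPM2 almost eliminates peroxide responses and weakens ADP-ribose currents despite surface delivery. Such fusions should be shortened to one copy and a stop. Here, however, translation ends at the native stop codon, so the channel is untagged and needs no redesign.

Analyze the data in the ordinary way. Subtract baseline from each peak ratio within a fixed time window, then subtract the corresponding mock response. Fit a sigmoid against log concentration and report its midpoint as the apparent EC50.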